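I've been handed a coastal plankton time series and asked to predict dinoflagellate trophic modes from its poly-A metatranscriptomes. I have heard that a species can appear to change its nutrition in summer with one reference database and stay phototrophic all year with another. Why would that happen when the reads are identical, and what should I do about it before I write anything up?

The effect itself is established. In North Sea plankton, EukProt and an extended PhyloDB give different calls for some dinoflagellates, with the assembly, cutoff and classifier held fixed. I can see where the database enters, since it determines which transcripts go into a species bin, and the classifier reads only that bin.

What I cannot say is why the difference takes the shape of a summer switch. It might be an artifact of what each reference collects, or one reference might be revealing a real change in feeding. Only feeding measurements could establish a real change.

I can proceed without knowing. I'll bin my key species against two databases that contain them, using identical settings, and compare every sample classifiable with both. Then I'll set the calls beside known biology and summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Those sums come from the same bins, so I'll use them just to spot conflicts.

I'll write up a predicted switch if both references show it and the expression fits. Any disagreement goes in as unresolved, with both calls shown.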